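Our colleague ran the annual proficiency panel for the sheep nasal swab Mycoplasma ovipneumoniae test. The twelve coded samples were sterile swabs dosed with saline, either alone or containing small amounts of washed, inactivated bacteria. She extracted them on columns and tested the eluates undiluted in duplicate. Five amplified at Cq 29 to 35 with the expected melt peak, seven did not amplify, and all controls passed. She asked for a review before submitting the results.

My main question with mostly negative swab results is whether inhibition has concealed positives. It can do so when swabs have been inside a sheep's nose and carry mucus, debris and abundant host cells. Columns do not reliably clean up such material, and testing at 1:10 alongside neat DNA may then reveal many more infections.

These swabs never touched an animal. They held only saline and, in some cases, a few washed bacteria, so the material behind that problem is absent. Undiluted eluate is the most sensitive template for this panel, and she was right to use it.

I see no reason to request a second plate. Diluting clean extracts tenfold would delay each signal by about 3.3 cycles and could push the sample at Cq 35 beyond reliable detection. The melt peaks support the identity of the products, and the controls support the validity of the run.

She should submit five samples as detected and seven as not detected, exactly as she scored them. I have approved the worksheet.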